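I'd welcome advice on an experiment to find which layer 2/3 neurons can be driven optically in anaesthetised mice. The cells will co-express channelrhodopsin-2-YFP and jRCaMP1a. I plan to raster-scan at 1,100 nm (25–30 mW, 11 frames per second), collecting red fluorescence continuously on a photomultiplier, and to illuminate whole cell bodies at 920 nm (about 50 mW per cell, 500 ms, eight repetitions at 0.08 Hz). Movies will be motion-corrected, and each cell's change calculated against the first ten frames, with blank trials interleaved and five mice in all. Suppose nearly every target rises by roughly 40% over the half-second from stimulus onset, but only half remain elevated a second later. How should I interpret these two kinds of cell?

Let's start with how the image is built. Raster scanning was developed for samples that glow only at the moving focus, so the photomultiplier assigns every photon to the current pixel. Our sample breaks that assumption. The 920 nm beam excites some jRCaMP1a and excites YFP well, and YFP's emission tail can enter the red channel. That light is added to whichever pixels are being scanned during those five or six frames.

Could it reach 40%? Spreading the beam lowers its intensity, but we are exciting a whole labelled soma continuously with 50 mW, so a sizeable fraction of the dim resting signal is quite plausible. Blank trials cannot reveal this, and averaging preserves it.

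Now we draw the two time courses. Stimulation-induced fluorescence stops with the beam, whereas jRCaMP1a decays over a second or more. A real 40% calcium rise should therefore remain visible a second later. Could the brief cells simply be firing less? That should give smaller transients with similar tails, yet their initial rise is just as large.

We should therefore read the persistent half as the likely driven neurons, and the others as mostly stimulation artefact, with no demonstrated spiking. Even the responders' early amplitudes are contaminated. We can discard frames overlapping the stimulus and score roughly the following second against blank trials. To confirm, we look for a simultaneous square step in cell-free pixels, then stimulate with the 1,100 nm beam shuttered to measure the artefact directly.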